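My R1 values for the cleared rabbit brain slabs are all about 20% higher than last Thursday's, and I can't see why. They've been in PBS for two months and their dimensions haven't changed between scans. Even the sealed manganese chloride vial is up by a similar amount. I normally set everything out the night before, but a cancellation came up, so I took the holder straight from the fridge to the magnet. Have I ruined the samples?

No, they were almost certainly just cold. The sealed manganese chloride vial shifted too, which points to something shared by the whole holder. Water molecules tumble more slowly in the cold, raising R1 in both the solution and the slabs, and 20% is plausible for fridge versus room temperature. It reverses on warming.

Leave the holder in the scanner room overnight as usual, then repeat Thursday's protocol. If you still have the slot, stand the sealed containers in room-temperature water for 30 to 60 minutes, longer if they're bulky. Repeat a quick T1 measurement until successive values agree within a few percent, checking the slabs as well as the vial, which may warm sooner.

If R1 is still high once everything is warm, compare the sequence timings, transmit calibration and fitting settings with Thursday's. This matters especially for variable flip angle mapping, where a 10% flip angle error produces about a 20% R1 error.

I'd leave today's values out of the comparison rather than scale them to the vial, because the samples were warming during the scan and needn't share its temperature dependence. In future, keep a spare tube of PBS with the holder and check its temperature before scanning.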